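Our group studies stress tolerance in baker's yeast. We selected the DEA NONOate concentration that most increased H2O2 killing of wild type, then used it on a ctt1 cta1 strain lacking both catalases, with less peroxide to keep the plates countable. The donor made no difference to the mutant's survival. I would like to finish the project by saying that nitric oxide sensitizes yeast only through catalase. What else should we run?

Stopping now could mistake two opposing effects for no effect. In catalase-deficient E. coli, low nitric oxide doses sensitize by blocking respiration, while the higher dose favored in wild type adds enough protection to hide this. Yeast may differ, and the reversal requires an opposing effect, so test it directly.

First, reduce your donor tenfold at a peroxide dose that just halts mutant growth. The corresponding E. coli pair is 0.06 mM donor with 0.5 mM H2O2, but calibrate your own. Ideally, locate the smallest donor dose that stops oxygen uptake and test up to fivefold above it.

Next, cross zero, the low doses and your original dose with 0, 0.5, 1 and 1.5 times that peroxide level. Convert counts to surviving fractions S and plot I = log10[S(both) / (S(donor) × S(H2O2))] against donor dose.

Reproducibly negative values reveal sensitization without catalase, which you should follow up genetically. Positive values reveal protection. Claim that no other target is detectable only if sensitization is missing throughout.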